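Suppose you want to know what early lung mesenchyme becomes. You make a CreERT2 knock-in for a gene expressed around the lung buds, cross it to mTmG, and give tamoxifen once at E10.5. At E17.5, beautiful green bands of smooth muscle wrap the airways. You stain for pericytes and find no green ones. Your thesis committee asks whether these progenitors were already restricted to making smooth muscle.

Most people would cut more sections and turn up the laser. But no microscope can reveal a descendant whose reporter never recombined. After a brief pulse, one Rosa26 reporter may mark less than a tenth as many cells as another, and it may well be the brighter one. Whole fates can slip out of so thin a sample.

So spend your effort on a cross. Mate driver heterozygotes with mice carrying R26R-EYFP on one chromosome and mTmG on the other, and dose as before. Measure the labeled percentage of live lung cells by flow, and compare reporters among siblings across several litters, because the ratio swings widely. EYFP is the better choice for Wnt2-CreERT2, but your knock-in needs its own test.

Next, stain thick sections with anti-GFP and pericyte markers. For each reporter, divide labeled pericytes by all labeled cells. If pericytes turn up, confirm their identity independently, check where the driver was expressed at E10.5, and examine uninduced embryos. With only today's slides, tell your committee that restriction remains unproven.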